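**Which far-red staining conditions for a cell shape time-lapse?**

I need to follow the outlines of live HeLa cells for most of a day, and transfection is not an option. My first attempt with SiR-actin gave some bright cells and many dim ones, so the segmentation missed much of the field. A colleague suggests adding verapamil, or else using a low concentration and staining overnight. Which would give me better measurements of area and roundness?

**Best answer**

I would change the probe, because both suggestions risk altering the outlines you want. SiR-actin holds filaments tightly and stabilises them. HeLa cells can develop aggregates and blebs after six hours in only 100 nM, while adding verapamil can bring on blebs within the hour. Dropping to 30 nM leaves little signal after two hours.

Get SiR-XActin, which is a separate compound despite the similar name. Its affinity is around a hundredfold lower, and it stains HeLa cells evenly with less disturbance. Put 0.5–1 µM in the medium, beginning with 1 µM if you follow divisions, and wait about two hours at 37°C. You do not need verapamil. Do not rinse, and add probe to any fresh medium, or the signal will quickly disappear.

This advice rests on the developers' largely qualitative observations, so rehearse the whole time course beside a solvent-only dish. Compare roundness and blebbing in transmitted light, and look for fluorescent clumps or thickened fibres. Short-lived blebs at the poles in anaphase are normal, but widespread interphase blebbing is a warning.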